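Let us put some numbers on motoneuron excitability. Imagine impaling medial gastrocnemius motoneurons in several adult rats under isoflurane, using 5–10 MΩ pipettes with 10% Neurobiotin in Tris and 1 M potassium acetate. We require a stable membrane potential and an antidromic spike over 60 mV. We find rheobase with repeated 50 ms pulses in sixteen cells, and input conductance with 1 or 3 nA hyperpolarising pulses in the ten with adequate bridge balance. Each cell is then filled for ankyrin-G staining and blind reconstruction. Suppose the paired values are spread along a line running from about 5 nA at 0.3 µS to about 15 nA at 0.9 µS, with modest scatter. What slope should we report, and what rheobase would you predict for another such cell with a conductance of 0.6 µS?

I'm picturing what the motoneuron goes through. It sits under isoflurane, is punctured, fires antidromically, receives brief current pulses and is only then filled. The anaesthetic can alter resting conductance and suppress persistent inward currents, but it is present for both measurements, so it defines the state that these numbers describe.

The puncture could add a leak that raises conductance and rheobase together. To generate this whole line, though, the leak would have to vary by about 0.6 µS, twice the entire conductance of the least conductive cells. I'd expect that much damage to depolarise a cell and degrade its spike, which the acceptance criteria guard against. The implied input resistances, about 1.1–3.3 MΩ, are also ordinary for adult rat motoneurons.

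Next, the cell receives some Neurobiotin during the depolarising pulses. Could it be altered before I finish measuring? A 10 nA pulse lasting 50 ms carries 0.5 nC, so even dozens deliver only a few percent of a fill using several nanoamps for minutes. In such a large cell, I'd expect little effect.

Finally, the hyperpolarising pulses move the membrane by roughly 1–10 mV, which may recruit a little sag, and small responses are sensitive to bridge error. A residual 0.1 MΩ would shift conductance by roughly 3–10%. With poorly balanced cells excluded, that could add scatter or modest bias, but could not produce a threefold range.

I would report a slope of (15 − 5)/(0.9 − 0.3), or about 17 nA/µS, equivalent to 17 mV, from the ten cells with paired measurements. The intercept is near zero, consistent with a similar effective depolarisation to threshold across cells, although this is not a direct measurement of voltage threshold. For another cell at 0.6 µS under the same conditions, I predict a rheobase of about 10 nA.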